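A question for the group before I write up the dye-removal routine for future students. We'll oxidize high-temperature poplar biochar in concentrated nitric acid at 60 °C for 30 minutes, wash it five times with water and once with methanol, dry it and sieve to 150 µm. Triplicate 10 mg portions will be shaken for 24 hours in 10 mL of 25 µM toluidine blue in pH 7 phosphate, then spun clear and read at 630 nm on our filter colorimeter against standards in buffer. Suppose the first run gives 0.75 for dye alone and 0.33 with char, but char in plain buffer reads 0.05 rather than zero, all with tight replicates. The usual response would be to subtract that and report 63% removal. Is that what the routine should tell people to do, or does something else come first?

Subtracting gives 0.28 against 0.75, or 63% removal, provided whatever makes the blank simply adds its absorbance to the dye's. A buffer or cuvette offset should already be covered by our zero. Dye dimerization can bend the calibration, but our standards cover that too. A few unspun fines would add a roughly constant background, and subtraction would handle them reasonably well.

The oxidation needs more thought. Stronger treatment puts more carboxyl groups on the char, which takes up more cationic dye, but it also breaks off acidic fragments that can bind dye in solution. Thirty minutes at 60 °C is fairly mild for a high-temperature char, so we might expect few fragments. Yet something absorbs after we have spun the liquid clear. Nor do six washes rule them out, because material that stays put in acidic wash water can dissolve once it ionizes during a day at pH 7.

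Could so small a blank matter? Brown, humic-like material absorbs weakly in the red. If we assume 0.002 to 0.005 absorbance per mg/L, our 0.05 represents 10 to 25 mg/L. At a typical 5 mmol of acid groups per gram, that is 50 to 125 µM of potential binding sites against 25 µM dye. Toluidine blue stacks on polyanions and shifts toward purple, losing absorbance at 630 nm. We therefore risk counting dissolved dye as removed, and neither tight replicates nor a single filter would reveal it.

I can't say this is happening, but I'm confident it needs testing before subtraction becomes the rule. So first we'll spike a little concentrated dye into the char-only supernatant and into plain buffer, to about 10 µM, near our apparent residual, and compare the increases in absorbance. If they match, we subtract and report 63%. If the supernatant gives less, we write in washes with pH 7 buffer until the spike reads correctly, and repeat the run.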